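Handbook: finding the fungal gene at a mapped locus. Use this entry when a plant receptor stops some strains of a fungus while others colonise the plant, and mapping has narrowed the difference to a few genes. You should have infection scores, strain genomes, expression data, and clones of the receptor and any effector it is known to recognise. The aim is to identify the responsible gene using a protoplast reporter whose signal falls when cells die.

1. Clone candidates from blocked and colonising strains, plus the recognised effector, wherever it maps. Mapping sees only variation, so it can find a suppressor and miss a conserved effector.
2. Confirm that receptor plus effector kills, because suppression needs a response to act on.
3. In the first screen, test every allele with receptor alone and with receptor plus a fixed effector dose. Pairs reveal only recognition.
4. Include receptor-free wells to expose general reporter effects.
5. Look for rescue by only the colonising allele, with baseline unchanged. This indicates suppression.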